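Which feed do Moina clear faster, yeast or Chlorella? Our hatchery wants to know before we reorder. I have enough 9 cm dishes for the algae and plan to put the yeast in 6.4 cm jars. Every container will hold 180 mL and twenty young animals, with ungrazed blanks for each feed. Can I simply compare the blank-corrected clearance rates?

Put both feeds in the same container type, or split each feed evenly between dishes and jars and compare within type. Water depth divided by internal diameter is about 0.3 in your dishes and 0.9 in your jars. At equal volume, Moina in taller, narrower water swim more slowly and clear less, probably because they meet less food. Your layout could therefore make yeast look worse than it is, even with ample oxygen. Blanks contain no swimmers and cannot correct this. The evidence comes from green algae, so splitting the feeds would also check whether it holds for yeast.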